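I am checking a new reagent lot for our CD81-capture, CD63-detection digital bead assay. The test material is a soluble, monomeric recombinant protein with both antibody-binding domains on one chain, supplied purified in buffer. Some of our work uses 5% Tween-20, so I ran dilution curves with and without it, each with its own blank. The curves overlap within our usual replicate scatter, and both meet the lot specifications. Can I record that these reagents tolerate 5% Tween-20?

Most people would subtract the matching blanks, compare the curves and sign off if they agree. That is the right approach here.

Tween-20 complicates a two-marker reading when the markers sit on vesicles. It can then increase the signal, probably by dividing each membrane into several pieces that carry both proteins, and a negative control is better made by about 20 minutes of sonication. Your material is a single soluble chain. It has no membrane to divide, so the detergent cannot multiply the objects being counted, and your comparison directly tests the assay chemistry.

At each concentration in the quantifiable range, calculate (signal with Tween-20 − detergent blank)/(signal without Tween-20 − buffer blank). Confirm that the ratios lie around one, within your normal acceptance limits, and show no trend with concentration. Check that the detergent blank also meets its specification.

Given the agreement you describe, record that the lot tolerates 5% Tween-20 with this recombinant standard over the range tested, and release it as usual. This check needs no disruption control.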